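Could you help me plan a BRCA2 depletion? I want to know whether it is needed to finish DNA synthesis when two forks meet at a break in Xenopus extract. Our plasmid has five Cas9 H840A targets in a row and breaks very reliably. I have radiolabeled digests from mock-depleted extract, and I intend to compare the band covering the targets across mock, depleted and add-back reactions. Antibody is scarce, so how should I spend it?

Change the plasmid before using any antibody. Five tandem Cas9 sites can suppress completion even in mock extract, making an essential factor look dispensable. Instead, make Nb.BsmI nicks on one strand between tet operators, gel-purify away the enzyme, and inhibit resealing with Tet repressor, both prebound and in the extract. One Cas9 target also works, but needs about six replicates. Measure the collapsed fraction in each condition from early linear and circular monomers, using f = 2L/(L + C). Deplete only once the mock signal, relative to a no-collapse control, clearly exceeds 1 − f/2, adjusted for replication efficiency.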